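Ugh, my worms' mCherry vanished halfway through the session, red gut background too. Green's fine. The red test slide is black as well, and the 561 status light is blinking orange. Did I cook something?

Probably not your worms. A black test slide plus a blinking light points to the 561 laser shutting down, most likely from overheating or an interlock or power fault.

1. Note the blink pattern and any software error, since the meaning varies by manufacturer.
2. Check for blocked vents, a stopped fan or a hot room, and confirm the key and external cables are in place.
3. If facility rules allow, shut the laser down normally, wait 15 minutes, restart and retry the test slide.
4. If it still blinks, stop and contact the facility manager or vendor. Don't open the housing or bypass interlocks.

Meanwhile, a 594 nm line or widefield lamp will excite mCherry. Recheck your last red images, as power may have sagged before it quit.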